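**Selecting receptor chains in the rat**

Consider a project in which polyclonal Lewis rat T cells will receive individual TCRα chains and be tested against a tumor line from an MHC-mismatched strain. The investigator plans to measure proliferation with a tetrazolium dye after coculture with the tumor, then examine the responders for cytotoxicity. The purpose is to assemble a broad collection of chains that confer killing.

In cultures of mouse C57BL/6 T cells against P815, this design loses about half the killing chains, which pass when stimulated with splenocytes of the tumor's haplotype. Whether rat cells behave similarly is unknown. Here, run tumor and haplotype-matched splenocytes in parallel, advance chains positive on either, and select by killing. If splenocytes lack the antigen, screen for killing directly. To justify using tumor alone, test nearly all its rejects for killing, including a known killer, vector-only cells and a syngeneic tumor. Retain the simpler screen if the known killer works and no reject kills specifically.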